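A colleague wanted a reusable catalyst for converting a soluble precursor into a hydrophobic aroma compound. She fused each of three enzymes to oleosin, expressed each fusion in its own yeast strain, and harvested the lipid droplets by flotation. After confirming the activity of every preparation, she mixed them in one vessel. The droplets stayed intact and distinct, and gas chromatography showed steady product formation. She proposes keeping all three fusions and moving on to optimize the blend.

Her proposal is sound. Three droplet fusions would deserve a second look if they were expressed in the same cell, where they appear to compete for a limited surface and may yield less than one well-chosen fusion. That cost shows up in some labs and not others, so anyone coexpressing them should check against the best single fusion. Here, each enzyme was made in a separate strain and arrived on its own droplets. Adding a preparation adds its surface too, and no enzyme takes space from another. She has no need to redesign around a single anchor.

She should proceed with routine cascade optimization. First she should measure activity per volume for each batch under the shared reaction conditions and blend equal activity units. She can then double each component in turn, keeping total oil constant with enzyme-free droplets, and follow intermediates and product over time. The component that raises the rate most deserves a larger share. Finally, she should float, wash and reuse the blend for several cycles to establish its working life.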